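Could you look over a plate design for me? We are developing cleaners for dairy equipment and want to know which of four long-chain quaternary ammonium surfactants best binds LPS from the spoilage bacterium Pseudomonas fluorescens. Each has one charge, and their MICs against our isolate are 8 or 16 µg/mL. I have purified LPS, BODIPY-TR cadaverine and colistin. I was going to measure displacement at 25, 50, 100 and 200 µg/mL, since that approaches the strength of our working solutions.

Move the series much lower. For an MIC of 8 µg/mL, begin with 1, 2, 4 and 8 µg/mL. For an MIC of 16 µg/mL, begin with 2, 4, 8 and 16 µg/mL.

Surfactants with one charge can free a large share of the dye at a quarter of the MIC. At around twice the MIC, the fluorescence can head back down, probably because the dye crowds into surfactant–LPS micelles and quenches itself. Nearly your whole proposed range could lie on that downslope, where a good binder may look poor.

This guidance has a narrow basis in E. coli LPS, and the mechanism is an inference, so establish the window with your own material.

1. Run one or two surfactants from an eighth of the MIC to four times the MIC against your Pseudomonas LPS, and note where the signal is highest.
2. Lower the main series if that point comes early. If responses remain small and increasing, extend it by doubling.
3. Run all four in replicate with exactly the pilot's LPS, dye, buffer and incubation time. Include wells of LPS plus dye, which give F0, and the same with 60 µg/mL colistin, which give Fref.
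4. Turn each reading F into a percentage using 100 × (F − F0)/(Fref − F0).
5. Verify that each curve climbs throughout. Show any points that fall by more than replicate error, label them as suspected quenching and exclude them from binding fits. The highest reading should not be taken as saturation.
6. Convert to molarity and compare the surfactants at a shared concentration where all four curves are climbing.

The usual checks cannot replace the pilot. The loss can occur in clear wells and below a surfactant's own critical micelle concentration, and neither colistin nor a surfactant-plus-dye blank can exclude it.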